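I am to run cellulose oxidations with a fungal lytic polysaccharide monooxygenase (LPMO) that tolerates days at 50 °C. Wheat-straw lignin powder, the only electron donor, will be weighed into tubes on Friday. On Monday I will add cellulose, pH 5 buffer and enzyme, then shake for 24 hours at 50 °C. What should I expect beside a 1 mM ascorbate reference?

Most people would worry about heat, but this enzyme tolerates it.

That leaves the weekend, since ingredients left together can go on reacting. The proteins SpyCatcher and SpyTag apparently keep bonding in stored gel samples, even after boiling. A mixture of lignin and cellulose held warm in buffer for a day can likewise change, for unknown reasons, and yield less oxidized sugar once enzyme arrives. Labs disagree on that, so I would check any wet hold against fresh assembly.

But that requires a soak, and my tubes will contain only dry powder. The lignin meets water, cellulose and enzyme in one session, just as it should.

I expect oxidized sugars above the no-enzyme and no-donor blanks, though below the ascorbate reference. I will weigh enough for 10 mg/mL on Friday and add everything else together on Monday, as planned.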